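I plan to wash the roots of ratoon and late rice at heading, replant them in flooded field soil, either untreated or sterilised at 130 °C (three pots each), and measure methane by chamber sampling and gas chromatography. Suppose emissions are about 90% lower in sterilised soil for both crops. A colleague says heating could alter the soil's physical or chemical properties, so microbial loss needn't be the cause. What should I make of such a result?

Heating does alter soil, so the question is whether those changes could cut emissions tenfold. Treatment at 130 °C typically releases ammonium, manganese and dissolved organic carbon, and shifts pH by roughly a few tenths of a unit. Nearly all the organic matter remains, and the extra soluble carbon would tend to favour methane production. Heating moist soil thoroughly, meanwhile, reduces viable methanogens by many orders of magnitude.

Altered structure or root injury could restrict gas transport, but flooded soil is already a poor gas conduit, and most methane leaves through the plants. Both groups undergo the same washing and replanting. Blocking nine tenths of the flux would require severe additional damage, which should be visible, and retained methane would eventually escape as bubbles.

Washed roots also reintroduce some microbes. Their regrowth over days to weeks would narrow the difference and could explain the remaining 10%.

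The result is best read as showing that most emission from both crops depends on the living soil community. Provided the plants remain comparably healthy, heating side effects may alter the exact percentage but are unlikely to explain it. The residual is not evidence that rice makes methane itself. Restoring emission with a small fresh-soil inoculum would answer the colleague directly.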